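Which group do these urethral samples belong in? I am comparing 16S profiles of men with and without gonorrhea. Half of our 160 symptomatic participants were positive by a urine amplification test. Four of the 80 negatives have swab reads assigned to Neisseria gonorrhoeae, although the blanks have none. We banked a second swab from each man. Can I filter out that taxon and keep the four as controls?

Retest them first. The urine assay's detection limit says nothing about organisms that never entered the tube. With half your cohort infected, 95% sensitivity and near-perfect specificity, 0.025/(0.025+0.5), or about 5%, of negatives would be infected. That could explain all four.

Run replicate gonococcus-specific qPCR on fresh extracts of the banked swabs, alongside blanks and double-negative men to reveal background positivity. Relabel men who confirm against clean controls, saving the old labels for a sensitivity analysis. Don't presume how many will confirm, especially as 16S distinguishes Neisseria species poorly.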